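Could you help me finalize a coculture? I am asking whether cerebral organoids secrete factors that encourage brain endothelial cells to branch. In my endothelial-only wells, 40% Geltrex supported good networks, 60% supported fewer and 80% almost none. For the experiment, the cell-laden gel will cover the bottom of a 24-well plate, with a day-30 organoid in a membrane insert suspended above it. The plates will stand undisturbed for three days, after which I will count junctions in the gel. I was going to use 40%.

Keep your planned 40%. The deciding detail is that the insert holds the organoid apart from a gel that stays on the well floor.

Denser gel is called for when endothelial cells and an organoid share a floating droplet through weeks of shaking. There, gel breakdown brings the cells onto the tissue, where they can connect even if they barely did so in gel alone. Since 60% droplets are fragile, such cultures start at 80%. Your networks must form within the gel, and nothing will agitate it, so your pilot is the appropriate guide.

1. For each 100 µL of mixture, combine 40 µL of Geltrex with 60 µL of cold cell suspension. Match the pilot's final cell density and gel depth.
2. Set the gel at 37°C, add medium gently and lower the inserts into place.
3. Include wells with empty inserts and identical medium as your baseline.
4. After three days, stain for CD31 and measure junction density, coverage and free ends, treating each well as one observation.
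5. Repeat with independent organoid batches.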